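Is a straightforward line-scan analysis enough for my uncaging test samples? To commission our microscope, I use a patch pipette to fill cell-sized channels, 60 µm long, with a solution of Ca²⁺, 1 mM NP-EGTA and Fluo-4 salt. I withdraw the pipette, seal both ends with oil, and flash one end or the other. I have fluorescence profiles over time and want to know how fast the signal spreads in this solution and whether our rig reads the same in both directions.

The spread of uncaged Ca²⁺ depends on the buffers it meets, and unphotolyzed NP-EGTA is one of them. This causes trouble in cells held in whole-cell mode, where the pipette removes native buffers and keeps delivering chelator at one spot, probably forming a sink. Your pipette is gone before the flash and the channel is sealed. There is no reservoir at either end, and the solution you mixed is the very thing you want to characterize.

Your usual analysis is therefore fine, and so is your filling procedure. Convert each pixel to (F − F₀)/F₀, with F₀ as its mean before the flash. Find the half-rise time at each position and take the slope of distance against that time. Use the same distance range in both directions, because diffusion gives an apparent speed that falls with distance.

Keep flash strength equal and below dye saturation, and use freshly filled channels so that cage depletion does not affect the comparison. A uniform channel should give matching speeds. If yours differ, inspect the illumination and scan timing.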